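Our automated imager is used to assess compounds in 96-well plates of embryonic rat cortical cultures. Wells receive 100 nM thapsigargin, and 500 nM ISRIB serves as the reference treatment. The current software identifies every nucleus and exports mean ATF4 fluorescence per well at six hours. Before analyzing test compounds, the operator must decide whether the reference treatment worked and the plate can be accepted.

1. Judge ISRIB by translation. In these neurons it can partly restore synthesis while barely lowering ATF4, so an ATF4 cutoff could fail a good plate. At five hours, label companion wells for 30 minutes with 50 µM homopropargylglycine in methionine-free medium, then perform click detection. Include cycloheximide wells to establish background.
2. Alongside vehicle and stress-only wells, include stress plus 2 µM GSK2606414. PERK inhibition strongly suppresses neuronal ATF4, making it the appropriate reference for that channel.
3. Classify cells by MAP2 and export background-subtracted signals for each class. ISRIB suppresses ATF4 in non-neuronal cells, so well averages shift with culture composition.
4. Treat HEK293 cells in parallel, because loss of their ATF4 signal verifies the ISRIB stock.
5. Score each channel as (stress − stress with drug)/(stress − vehicle), which puts both on one scale. Accept plates where ISRIB partly reverses neuronal translational repression and the PERK inhibitor suppresses ATF4.
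6. Confirm this behavior on pilot plates before fixing thresholds, and again if the stress dose changes. The supporting evidence is narrow, and laboratories have not all agreed.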